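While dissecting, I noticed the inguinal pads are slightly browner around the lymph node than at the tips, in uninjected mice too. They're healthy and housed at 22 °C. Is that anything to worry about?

No, that's normal. The region around the inguinal lymph node is rich in beige adipocytes, blood vessels and sympathetic fibres, so it looks browner than the tips. Housing at 22 °C is mildly cold for a mouse, enough to keep some beige fat active, particularly in young, lean animals. Seeing it in uninjected mice also tells you it isn't caused by your injections.

It only matters for sampling, because the centre and tips differ in innervation, cell size and UCP1 expression. Use the node as a landmark and compare the same region in every mouse. For RNA or protein, remove the node first, then take either the whole pad or a consistent piece.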